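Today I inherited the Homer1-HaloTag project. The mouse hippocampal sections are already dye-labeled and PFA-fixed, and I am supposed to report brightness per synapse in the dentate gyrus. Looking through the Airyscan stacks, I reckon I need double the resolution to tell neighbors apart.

Twofold expansion will do, so I won't risk stripping labeled Homer1 with SDS or protease. I'll anchor lightly (0.033 mg/ml acryloyl-X, one hour), soak for 30 minutes on ice, and gel for an hour at 37°C. My soak is PBS plus 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and APS and TEMED at 2 mg/ml apiece.

Then I only need pure water, three times for an hour each. PBS would leave it undersized. Not every lab gets intact gels, so I'll verify one section's dimensions, condition and summed signal first.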